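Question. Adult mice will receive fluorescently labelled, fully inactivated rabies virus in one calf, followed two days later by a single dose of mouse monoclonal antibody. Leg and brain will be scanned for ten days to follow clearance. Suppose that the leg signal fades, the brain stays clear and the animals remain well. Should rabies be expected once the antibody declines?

Model answer. Rejection of a foreign species' antibody is no concern, because this one is murine. The design does pair a waning treatment with brief observation, which can disguise a pause as an ending. With live virus, one dose can hide continuing replication, allowing rebound after two to three weeks and deaths beyond two months. Findings vary among laboratories, so live challenges need checking through months of follow-up at each dosing time.

Such a relapse, however, requires something able to replicate, and this inoculum is fully inactivated. Falling antibody levels release nothing that could multiply in the leg or brain. No rabies is expected, early or late, and the ten-day clearance experiment can end as planned.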